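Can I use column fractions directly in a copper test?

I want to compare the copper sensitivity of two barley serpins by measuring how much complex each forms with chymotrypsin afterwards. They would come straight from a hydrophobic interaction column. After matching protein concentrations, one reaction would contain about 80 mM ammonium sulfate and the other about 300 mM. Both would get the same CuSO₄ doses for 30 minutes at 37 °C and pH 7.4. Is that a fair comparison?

Match the buffers first, or you won't know whether a difference belongs to the proteins or to the salt. With recombinant, vitronectin-free PAI-1, another serpin, going from 100 to 250 mM ammonium sulfate raises the copper needed to halve activity more than sixfold. That isn't established for barley serpins, but your saltier sample could look resistant for no reason of its own.

Desalt both into one buffer with low, equal ammonium. A reasonable start is 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Prepare zero and 5–1000 µM CuSO₄ in it, correcting the pH with NaOH. Use equal protein concentrations and identical timing, and confirm that chymotrypsin tolerates the copper carried over. Subtract background, then divide each complex band by that serpin's incubated copper-free control.

To see whether salt matters for your proteins, test one at 0, 20, 150 and 1000 µM copper in both low and high salt, at matched pH. Choose your doses in the final assay buffer, and compare the two serpins only on curves measured there.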